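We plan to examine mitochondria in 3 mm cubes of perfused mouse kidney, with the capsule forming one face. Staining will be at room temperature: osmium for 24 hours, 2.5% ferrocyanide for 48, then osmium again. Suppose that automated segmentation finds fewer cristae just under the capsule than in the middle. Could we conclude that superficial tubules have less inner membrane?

Depth in your organ is also depth in your staining vial. Any solution that soaks inward acts longest on the outside, and if it removes stain, it can create a gradient that resembles anatomy.

In brain, a separate ferrocyanide bath can draw osmium out, starting at the surface, and very long exposure at room temperature can break the tissue apart. In kidney this is a suspicion, but faint cristae would escape segmentation and give exactly your result, so the conclusion wouldn't yet follow.

Cut a control block so that deep tubules lie at a face. Washout should make those pale too. Don't simply switch to a brief bath, which may undertreat the core. Even in brain, labs disagree on safe times. Without a validated kidney protocol, compare 1.5, 6, 12, 18 and 24 hours with your 48, holding the second osmium constant. Choose the shortest that resolves cristae at both edge and centre by electron microscopy.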